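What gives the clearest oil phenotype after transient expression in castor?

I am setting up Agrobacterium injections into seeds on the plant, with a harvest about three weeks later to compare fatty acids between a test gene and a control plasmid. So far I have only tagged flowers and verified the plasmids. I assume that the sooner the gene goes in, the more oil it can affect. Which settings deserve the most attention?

Seed age deserves the most, and you should aim for about 40 days after pollination. Your reasoning works only if the seeds live. Inject at 20–30 days and virtually all will be dead by a harvest 20 days later. Hold off until day 50 and more survive, but oil production is winding down. Day 40 offers peak synthesis with tolerable losses.

Next comes fruit number, because tolerable still means losing five or six in ten. Multiply expected survival by the fraction of survivors that express, and divide your desired sample size by the result. For fourteen usable fruits, 40% survival makes 35 the bare minimum per plasmid.

For delivery, use cells grown to OD 0.2 and transferred into an equal volume of MS with sucrose (30 g/L) and acetosyringone (100 µM). Put about 300 µL into the endosperm using a 0.33 mm needle, with a separate vent in the seed. These settings have not been shown to be optimal, and whether gentler handling saves younger seeds is unknown. If you test that, count survivors at harvest, since early counts are too optimistic.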